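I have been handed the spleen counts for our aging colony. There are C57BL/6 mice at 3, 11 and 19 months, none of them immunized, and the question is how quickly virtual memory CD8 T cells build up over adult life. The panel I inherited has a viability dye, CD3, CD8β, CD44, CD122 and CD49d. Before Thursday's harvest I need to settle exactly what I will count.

Ordinarily I would count everything CD44hi CD122hi CD49dlo, but that includes Ly49+ regulatory CD8 cells. They peak in middle age and then decline, so they would exaggerate my early rise and flatten the later one. I will add anti-Ly49 clone 14B11 in a separate channel and measure the positive fraction of that gate, f, in every mouse. My virtual memory count is then the gate count × (1 − f). Findings differ between labs, so I will plot both fractions against age to check the pattern in our colony.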